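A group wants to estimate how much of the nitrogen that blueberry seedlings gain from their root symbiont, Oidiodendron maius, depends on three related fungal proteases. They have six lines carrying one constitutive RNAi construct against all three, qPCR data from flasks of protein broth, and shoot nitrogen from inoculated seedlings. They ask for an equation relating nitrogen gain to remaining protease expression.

The RNA came from flasks, whereas the nitrogen passed through roots.

Let W(g,c) be the wild-type abundance of transcript g in condition c. A transformant transcribes it at a(g,c) times the normal rate, and a fraction s(g,c) survives silencing. Its abundance is W × a × s, so relative expression is R = a × s.

Dividing by wild type cancels W, but both remaining factors can depend on condition, even with a constitutive construct. If regulation among paralogs raises a in roots, R can exceed one there despite being small in broth. Flask values therefore cannot serve as the predictor.

Measure each gene in colonized roots, early and late, with three or more biological replicates, an empty-vector control and primers outside the construct. When each cycle doubles the product, normalized abundance is proportional to 2^(−ΔCq), where ΔCq is target Cq minus mean fungal reference Cq. Hence R = 2^−(ΔCq of line − ΔCq of wild type), using roots of equal age.

Relate nitrogen to these values gene by gene. Only independent lines with all three genes reduced in roots test the whole family.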